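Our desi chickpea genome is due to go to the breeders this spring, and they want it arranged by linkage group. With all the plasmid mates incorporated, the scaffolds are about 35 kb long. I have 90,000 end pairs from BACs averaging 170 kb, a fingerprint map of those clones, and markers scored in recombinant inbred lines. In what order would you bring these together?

Most people would start by feeding all those BAC pairs to a scaffolder. However, each reaches about five scaffolds away, so adjacent sequences get threaded into separate chains and the same region is counted repeatedly. More ends are no dependable cure, and fingerprints lack the resolution.

Make shorter-range joins your first step. Fetch an independent assembly of a closely related chickpea, even a patchy draft, since its breaks will seldom coincide with yours. Check its collinearity with your markers. Align the two, filter hits according to single-copy divergence, and chain them into unique anchors. Where your scaffolds occupy successive positions on one of its scaffolds, join them, provided two pieces of evidence support it. Adopt order, direction and approximate gaps, leaving every base your own. If no relative qualifies, get these links from 40 kb fosmid ends.

Then bring in the BAC pairs, followed by the maps. Before release, recheck marker order and compare the summed span with expected genome size. A large overshoot suggests that chains are still interleaved.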